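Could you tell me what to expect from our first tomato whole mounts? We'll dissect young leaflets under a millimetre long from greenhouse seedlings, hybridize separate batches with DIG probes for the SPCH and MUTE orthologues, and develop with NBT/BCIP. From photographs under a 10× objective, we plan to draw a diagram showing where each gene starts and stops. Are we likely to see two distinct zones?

Your diagram will turn the places where colour fades into the places where genes switch off. Those coincide only if the method picks up the least conspicuous expressing cells. Otherwise each territory shrinks towards its strongest part, and neighbours look better separated than they are.

So you may well see fairly distinct zones, whether or not they exist. In some leaf primordia, NBT/BCIP shows SPCH at the base while missing scattered cells farther out, among those expressing MUTE. Lower sensitivity is the probable reason. The evidence is thin, and tomato leaflets may arrange their development differently, so I can't predict the position or size of any loss. If it occurs, though, expect too small a SPCH domain and too little overlap, and a diagram showing a tidier handover than the plant makes.

Use the purple preparations for orientation, and draw the borders from tyramide-amplified fluorescence. Your DIG probes and separate batches will do. Treat with hydrogen peroxide, block, and follow mouse anti-DIG with peroxidase-conjugated goat anti-mouse and Alexa Fluor 488 tyramide. Start from the kit's conditions and titrate until sense controls show nothing. Soak for two days in ClearSee with 1% Calcofluor White, then collect confocal stacks across whole leaflets. Look for clustered dots within cell walls, confirming in orthogonal views that they are epidermal. If such cells lie outside the purple zone of size-matched leaflets, extend the domain to include them.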